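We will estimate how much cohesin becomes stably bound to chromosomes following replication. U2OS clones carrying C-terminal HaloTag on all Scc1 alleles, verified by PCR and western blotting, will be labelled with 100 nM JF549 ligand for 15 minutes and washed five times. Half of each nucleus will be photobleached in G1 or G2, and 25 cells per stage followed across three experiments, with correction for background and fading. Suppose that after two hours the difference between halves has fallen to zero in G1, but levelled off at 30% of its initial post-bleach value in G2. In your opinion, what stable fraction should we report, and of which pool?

I read the difference between halves as tracking molecules that have not yet exchanged. Its disappearance in G1 argues against an immobile labelling artefact, while the G2 plateau indicates binding that lasts well beyond two hours.

Could HaloTag distort this? Every allele is tagged, so these cells depend on the fusion for cohesion, and they show the expected switch from dynamic to stable binding. A small kinetic change remains possible, but a defect large enough to overturn the reading is unlikely.

The denominator needs more thought. Soluble cohesin mixes across a nucleus in roughly tens of seconds, so it largely evens out during a typical half-nuclear bleach and the wait for the first image. The initial difference then mainly represents chromatin-bound molecules. A very fast bleach and immediate image would include some soluble protein, in which case I would normalise to a frame about a minute later.

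I would report that about 30% of chromatin-bound Scc1-containing cohesin is stably bound in G2, with no detectable stable pool in G1. Its share of total nuclear cohesin is smaller, and equals 30% multiplied by the fraction bound to chromatin.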